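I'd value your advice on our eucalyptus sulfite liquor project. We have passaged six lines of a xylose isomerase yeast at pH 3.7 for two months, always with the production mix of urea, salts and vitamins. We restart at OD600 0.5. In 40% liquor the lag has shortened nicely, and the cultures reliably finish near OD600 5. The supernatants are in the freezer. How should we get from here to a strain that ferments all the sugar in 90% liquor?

Thaw those supernatants and measure xylose. A plateau of 5 may mean that growth ends during the hexose or acetate phase, before xylose is touched. More of the same passaging would probably just produce faster starters.

If xylose remains, make these changes.

1. Branch four lines into liquor containing 10 g/L yeast extract, and continue two on production mix. This matters most, because cultures must grow on xylose to be selected for it.
2. Cut the inoculum to OD600 0.1 at most. Your present density can shelter unadapted cells.
3. Use 50 mM potassium hydrogen phthalate against pH drift, and add 10 g/L xylose until you pass 50% liquor.
4. Subculture once growth slows to a stop, checking that xylose has gone. Advance toward 90% whenever lag and density stabilise.
5. Return isolates from all lines to strong liquor with production mix. Keep those with the least xylose left and the most biomass, even if they start later. Expect some from extract to succeed and others to struggle.

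Support for this approach is limited, so let your two mineral lines show whether the extract helps.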